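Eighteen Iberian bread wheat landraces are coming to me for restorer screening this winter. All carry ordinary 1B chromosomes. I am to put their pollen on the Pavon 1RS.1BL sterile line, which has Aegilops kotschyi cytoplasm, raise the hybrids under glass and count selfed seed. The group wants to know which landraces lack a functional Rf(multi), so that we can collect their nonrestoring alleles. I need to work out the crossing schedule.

Every nearly seedless F1 must be backcrossed before its landrace goes on that list. With this tester, some parents give almost sterile F1s although the same single 1B supports about 2 seeds per spikelet a generation later. Stopping early could send us after nonrestoring alleles that do not exist.

I will stagger sowings of the Pavon 1RS.1BL maintainer so that its pollen is ready for spare F1 heads. Among the offspring I will use markers to keep those with one intact 1B and one 1RS.1BL, since plants with two translocated chromosomes say nothing about the landrace allele. I will score their bagged heads beside single-copy restorer, sterile and normal-cytoplasm controls.

A family that reaches the single-copy level comes off the list. That would tell me that its chromosome works in this background, without settling how strong the allele is, and any hybrid with another female would need its own F1 test. Families that remain sterile will get another backcross and a second tester. I am booking the greenhouse for the extra generation now.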